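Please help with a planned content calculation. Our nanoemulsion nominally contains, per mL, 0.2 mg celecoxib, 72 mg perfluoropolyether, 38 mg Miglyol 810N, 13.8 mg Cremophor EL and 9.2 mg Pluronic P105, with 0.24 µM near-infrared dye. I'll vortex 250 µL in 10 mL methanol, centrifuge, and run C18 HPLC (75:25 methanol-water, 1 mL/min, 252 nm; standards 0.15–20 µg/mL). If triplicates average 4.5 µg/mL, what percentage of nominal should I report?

Adding 250 µL to 10 mL gives a 41-fold dilution, so nominal celecoxib would be 4.88 µg/mL, comfortably within your standards. Alongside it you would have roughly 1,760 µg/mL perfluoropolyether, 930 µg/mL Miglyol, 340 µg/mL Cremophor and 220 µg/mL Pluronic.

With those excesses, it is worth asking whether an excipient could add to the peak. Inflating the result by five percentage points would take a co-eluting signal equivalent to about 0.24 µg/mL celecoxib. However, the perfluoropolyether, saturated triglyceride and Pluronic have essentially no chromophore at 252 nm. The perfluoropolyether should also largely spin out, and the triglyceride is retained much more strongly than the drug. Cremophor absorbs weakly there, but its many components spread across the chromatogram, leaving little under one narrow peak. The dye is about 6 nM against roughly 12 µM celecoxib, so even with tenfold stronger absorption and perfect overlap it would add only about 0.5%. Meaningful interference is unlikely, and a drug-free emulsion blank would document that if you need formal specificity.

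Incomplete extraction could bias the result the other way, but you are dissolving only 50 µg of drug in about 98% methanol, orders of magnitude below saturation. That solvent disrupts the droplets, and the roughly 10 µL fluorous phase is a very poor solvent for celecoxib, so it cannot hold back an appreciable share.

Your content is therefore 4.5 µg/mL × 41 = 184.5 µg/mL, against a nominal 200 µg/mL, so report about 92% of nominal. If you instead make the sample up to a final volume of 10 mL, the factor is 40 and the result is 90%. This is total celecoxib content, including any drug outside the droplets.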